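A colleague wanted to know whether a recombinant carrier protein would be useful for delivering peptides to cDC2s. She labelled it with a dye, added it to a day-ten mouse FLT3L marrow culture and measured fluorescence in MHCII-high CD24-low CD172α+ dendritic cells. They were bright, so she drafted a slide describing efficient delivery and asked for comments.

Repeat the measurement with CD115 and CX3CR1 staining, keeping the cells cold, and judge delivery in the double-negative part of your gate. Use CD83 within that fraction to distinguish mature from immature cDC2s. Roughly half of your present gate could be CD115+ CX3CR1+ DC-lineage precursors, which take up protein readily yet barely prime T cells. They may supply most of the brightness on your slide. That proportion comes from a single laboratory, so show the frequency and fluorescence of each fraction in your own culture before claiming delivery to cDC2s.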